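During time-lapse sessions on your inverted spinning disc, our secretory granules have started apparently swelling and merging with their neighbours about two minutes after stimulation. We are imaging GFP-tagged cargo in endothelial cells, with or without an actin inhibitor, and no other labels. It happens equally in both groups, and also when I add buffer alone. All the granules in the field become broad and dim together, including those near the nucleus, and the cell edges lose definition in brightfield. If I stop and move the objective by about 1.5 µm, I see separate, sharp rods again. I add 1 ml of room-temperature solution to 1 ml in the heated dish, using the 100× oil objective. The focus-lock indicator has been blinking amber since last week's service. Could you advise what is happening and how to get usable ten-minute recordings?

This is almost certainly focus drift, since refocusing restores separate, sharp rods. Adding an equal volume of room-temperature solution cools the dish by several degrees, shifting the coverslip, and the focus lock is probably not compensating.

Keep additions at dish temperature, and add a smaller volume gently, such as 100 µl of 11× agonist into 1 ml, without touching the dish. Check that mixing is quick enough if you measure response times. Use the objective heater or enclosure, prewarmed for at least an hour, because an oil objective draws heat from the sample. Clamp the dish and let it settle for 10 to 15 minutes.

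Please also report the amber light to the facility staff, as the lock may need recalibrating after the service. Meanwhile, check for a No. 1.5 glass bottom and bubble-free oil, then re-engage the lock and reset its offset.

To test, record ten minutes with no addition, then ten with warm buffer. Drift without addition points to incomplete equilibration or the stage, while a jump on pipetting means the dish is moving.

Until the lock works, take z-stacks covering about 2 µm either side of focus in 0.5 µm steps, or refocus manually if you need speed. Don't score the blurred stretches as swelling or fusion.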